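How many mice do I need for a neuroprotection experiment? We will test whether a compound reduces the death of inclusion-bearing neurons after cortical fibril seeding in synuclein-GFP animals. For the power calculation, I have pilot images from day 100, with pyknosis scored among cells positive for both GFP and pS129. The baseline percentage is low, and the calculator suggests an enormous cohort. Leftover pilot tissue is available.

Recalculate your baseline from GFP-defined inclusions, separated by cell type, before choosing a sample size. Your present rule omits the occasional pS129-negative inclusion, which is disproportionately likely to accompany a pyknotic nucleus. A compound that changed phosphorylation could also change who gets counted.

With the antibody channel switched off, identify bright compact or flame-like aggregates using limits set on unseeded transgenics. Find their nuclei in the stack, then grade pyknosis and pS129 separately. The full rate is qa + (1 − q)b, where q is the negative fraction and a and b are the pyknosis rates in negatives and positives. You currently have only b. There are no dependable standard values, so estimate all three and confirm negative objects with anti-GFP and ubiquitin.

Stain the leftover tissue for NeuN and GFAP, keeping marker-negative cells as their own category. At day 100, most hosts may be astrocytes, which survive far longer than affected neurons. Consider piloting a harvest before about seven weeks. Then calculate power from the neuronal pyknotic fraction and its variation between mice.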